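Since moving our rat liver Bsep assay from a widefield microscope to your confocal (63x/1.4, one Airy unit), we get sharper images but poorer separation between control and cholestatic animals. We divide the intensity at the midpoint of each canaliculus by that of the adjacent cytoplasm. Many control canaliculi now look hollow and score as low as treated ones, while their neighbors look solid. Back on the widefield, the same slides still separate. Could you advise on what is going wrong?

The confocal is most likely resolving the lumen. A thin optical section can cross open lumen or Bsep-rich microvilli, so a dark midpoint can mean either empty space or transporter loss. Widefield blurs both walls into the center, which is why your score worked there.

To check this explanation, take a z-stack at about 0.3 µm steps through a few hollow controls. They should turn solid at their top and bottom.

I would then measure at the tight junctions and leave out the center:

- Locate canaliculi by ZO-1 alone, so that those with weak Bsep are included.
- Draw perpendicular profiles, 8 µm long and 0.3 µm wide. Keep those with two well separated ZO-1 peaks of heights within 15%, which places both junctions in focus.
- Subtract background and sum Bsep in 0.5 µm windows centered on both peaks. Divide by the summed cytoplasmic signal in the next 0.5 µm outward plus a deeper 1 µm window on each side. Retrieval lowers this ratio.
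- Record width too, since cholestasis can dilate canaliculi, and compare groups using one mean per animal.

Your existing files should be reusable if the peaks are unsaturated. If they lack ZO-1, try the Bsep wall peaks as a stopgap until you can co-stain. Check the new score against widefield on the same slides. If it still separates poorly, staying with widefield is reasonable. Opening the pinhole will only partly restore the old behavior.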